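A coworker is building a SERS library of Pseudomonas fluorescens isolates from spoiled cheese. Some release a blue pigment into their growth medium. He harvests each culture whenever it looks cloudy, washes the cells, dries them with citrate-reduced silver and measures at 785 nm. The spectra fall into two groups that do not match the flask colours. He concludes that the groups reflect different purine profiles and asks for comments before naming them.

The mismatch with colour does not exclude pigment. Drying apparently releases whatever washed cells were holding, and that can follow a different schedule from accumulation in broth. Pyocyanin in P. aeruginosa, for example, can dominate during late exponential growth but barely appear once the culture is deeply coloured. Support is limited to one laboratory, so he must test whether his isolates behave similarly. His groups might simply reflect harvest age or cell loading.

He should inoculate at optical density 0.15, collect early exponential, late exponential and stationary samples, and adjust each to 0.3, checking by plating. After three water washes, cells from 1 mL go into 80 µL of colloid. He should dry 10 µL drops on foil for 90–180 minutes and average across the ring.

Assignments need whole-pattern comparisons with nucleobases and a pigment reference. Colloid, medium and filtered last-wash blanks check for background, while supernatant from undried cells with colloid tests the role of drying. Triplicates on three days should establish one reproducible harvest stage before he names any groups.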